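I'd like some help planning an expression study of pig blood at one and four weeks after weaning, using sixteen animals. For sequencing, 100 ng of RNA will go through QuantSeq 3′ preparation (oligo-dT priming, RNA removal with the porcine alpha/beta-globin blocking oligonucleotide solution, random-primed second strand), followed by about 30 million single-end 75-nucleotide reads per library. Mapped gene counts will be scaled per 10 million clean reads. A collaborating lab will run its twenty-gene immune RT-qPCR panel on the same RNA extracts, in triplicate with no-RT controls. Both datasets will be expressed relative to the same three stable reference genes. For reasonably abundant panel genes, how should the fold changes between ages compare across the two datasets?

The main thing to check is whether pig blood has the properties this chemistry relies on. QuantSeq needs polyadenylated transcripts with mappable 3′ ends, and globin blocking, developed for human blood, needs a close sequence match to the dominant globin transcripts. Pig immune mRNAs are polyadenylated, and you are using the porcine blockers. Incomplete annotation of pig 3′ UTRs could cost some genes reads, but generally the same fraction at both ages.

The blockers could conceivably bind other cDNAs and suppress them. To stop second-strand synthesis, though, they must bind stably between the random primer and the poly(A) end, and an unrelated immune transcript is unlikely to offer such a match. Even partial blocking would remove a similar proportion at both ages and cancel in the fold change. It would have to nearly eliminate a gene, or differ substantially between ages, to matter.

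Young pigs also change in reticulocyte content, so residual globin may take a different share of reads at each age. That would shift counts per 10 million clean reads, but it shifts targets and reference genes together, so your reference normalization removes it. Even if globin took half the reads, abundant genes would retain ample counts.

I would therefore expect the two datasets to agree in direction and approximately in size, with log2 fold changes lying near the identity line. As a rough guide, a twofold change by qPCR should appear as about 1.5- to 2.7-fold by sequencing, while very small changes may differ in sign through noise. For an isolated disagreement, check the 3′ annotation and whether the qPCR amplicon measures the same isoforms. Both methods will reflect changes in blood cell composition as well as expression per cell.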